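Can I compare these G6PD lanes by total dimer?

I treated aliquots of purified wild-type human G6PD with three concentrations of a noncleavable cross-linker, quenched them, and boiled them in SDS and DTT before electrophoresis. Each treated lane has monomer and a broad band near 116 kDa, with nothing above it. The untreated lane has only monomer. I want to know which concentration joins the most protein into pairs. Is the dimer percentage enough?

Yes, the ordinary calculation answers your question.

Extra G6PD dimer can mislead when variants are loaded unboiled, without SDS or reductant, onto an SDS gel. There, active protein mostly dissociates, while severe variants with faulty structural NADP+ binding can linger as a slow dimer. That band is then measured separately as a warning sign. Reports of this behavior are mixed, so anyone relying on it should check it against activity.

Your samples were boiled in SDS and DTT, which removes differences in how well noncovalent dimers withstand the gel. The pairs you see are held by the cross-linker, as your untreated lane supports.

Draw one box around the whole dimer band and another around the monomer. Subtract local background and calculate 100 × dimer/(dimer + monomer). Stay within the linear range of detection, repeat with independent reactions, and choose the concentration with the highest reproducible percentage. A broad band is unsurprising, since links form at different positions. If you later need the linked enzyme to work, assay an unboiled portion, because chemical modification can affect catalysis.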